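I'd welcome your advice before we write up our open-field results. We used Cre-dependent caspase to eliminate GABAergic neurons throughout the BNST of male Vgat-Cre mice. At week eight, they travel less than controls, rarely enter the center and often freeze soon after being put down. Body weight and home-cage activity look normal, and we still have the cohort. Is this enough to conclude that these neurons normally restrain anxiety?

Such freezing can arise from fear, a seizure or postictal suppression. This ablation can cause epilepsy within one to two months, and new surroundings seem to trigger attacks, though that evidence is thin. Normal home-cage activity therefore settles little.

Retest both groups in an unfamiliar arena with synchronized video and EEG, covering baseline, transfer and the test itself. Check each freeze for spikes or large discharges followed by flattening. Report seizure incidence, and compare exploration with and without seizures and their EEG recovery periods. Even a surviving difference could reflect chronic epilepsy.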